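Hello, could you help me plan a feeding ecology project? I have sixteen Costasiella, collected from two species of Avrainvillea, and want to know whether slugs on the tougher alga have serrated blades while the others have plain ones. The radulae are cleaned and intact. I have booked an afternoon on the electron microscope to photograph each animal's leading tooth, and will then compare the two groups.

Image every accessible, fully formed tooth in both limbs before classifying any slug. In Elysia, a smooth leading tooth can share a radula with older, denticulate descending teeth, so one photograph could misclassify an animal. Whether Costasiella varies likewise is something your survey must check.

Score edges by position, tilt to verify smooth ones, and mark dirty, concealed or broken ones unscorable. Compare hosts using each animal's denticulate fraction of scorable teeth, keeping the limbs separate. Report mixed radulae as a finding, since they would weaken any simple division into serrated and plain animals.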